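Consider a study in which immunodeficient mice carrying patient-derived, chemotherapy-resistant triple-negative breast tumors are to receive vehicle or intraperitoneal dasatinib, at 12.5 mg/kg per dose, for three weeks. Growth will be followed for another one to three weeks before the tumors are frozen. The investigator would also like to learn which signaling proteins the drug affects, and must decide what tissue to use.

Dasatinib's short half-life makes a freshly dosed cohort seem necessary, but the endpoint tumors are informative. One to three weeks after treatment, Src family kinases, their substrates, DDR1 and ephrin receptors remain less phosphorylated than in controls. This holds even in tumors that regrow, so it does not demonstrate growth control.

Before dosing more mice, profile phosphotyrosine by mass spectrometry in three to five endpoint tumors per arm per model. Express each site as log2(intensity / mean vehicle intensity) within its model, test with Benjamini–Hochberg correction, and look for targets falling together.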